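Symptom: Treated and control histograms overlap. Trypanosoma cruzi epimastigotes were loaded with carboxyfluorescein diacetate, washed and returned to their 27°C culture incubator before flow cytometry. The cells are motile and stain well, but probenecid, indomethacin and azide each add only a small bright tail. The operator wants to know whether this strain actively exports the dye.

Inhibited epimastigotes can resemble controls at their growth temperature yet separate clearly at 37°C, probably because warm controls expel dye faster. Before calling the strain negative, repeat the 30-minute loading and 30-minute efflux at 37°C, keeping a parallel 27°C set. Use about 7.5 mM probenecid or 600 µM indomethacin, or pretreat for an hour with 40 mM azide in glucose-free PBS. Gate at each matched control's 95th percentile and subtract its positive percentage. Several times more cells may shift, although strains can differ. Confirm viability at 37°C and comparable loading.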